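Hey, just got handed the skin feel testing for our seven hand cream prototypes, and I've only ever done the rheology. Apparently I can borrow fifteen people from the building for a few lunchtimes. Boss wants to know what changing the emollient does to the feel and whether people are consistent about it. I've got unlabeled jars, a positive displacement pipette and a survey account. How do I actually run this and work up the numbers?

Have everyone rate all seven creams twice, over four lunchtimes, after one practice session agreeing on terms with contrasting creams. Confirm safety clearance, get consent, and exclude anyone with relevant allergies or broken skin.

- Pipette 50 microliters onto 5 cm forearm circles, two per arm, using three-digit codes and balanced order.
- Standardize rubbing at fifteen circles, cleaning fingers between samples.
- Collect 0 to 10 ratings for spreadability during rubbing, then greasiness, tackiness and smoothness after two minutes.

For each attribute, fit a mixed model with cream fixed, and person and person-by-cream random, then run Tukey comparisons. Replicate differences show repeatability, while the interaction shows disagreement between people. If the scales prove difficult in practice, use ranking instead. Finally, plot the means against emollient and your rheology.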